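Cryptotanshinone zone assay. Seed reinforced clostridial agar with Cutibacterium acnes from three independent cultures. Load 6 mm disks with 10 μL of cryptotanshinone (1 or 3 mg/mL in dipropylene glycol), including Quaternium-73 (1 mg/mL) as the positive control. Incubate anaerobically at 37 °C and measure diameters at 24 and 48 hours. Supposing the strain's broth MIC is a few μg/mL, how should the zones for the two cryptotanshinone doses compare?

The obvious expectation is that both doses inhibit growth and that the higher dose gives a somewhat wider zone. The disks carry 10 and 30 μg of cryptotanshinone, enough to bring the nearby agar above an MIC of a few μg/mL. Concentration falls steeply with distance, and the square of the zone radius grows roughly with the logarithm of the load, so tripling the dose moves the edge only a little. Cryptotanshinone's low water solubility will also tend to keep the zones modest and close in size.

Could the dipropylene glycol be producing the zones itself? To do so, it would have to remain at an inhibitory concentration beyond the disk while the lawn develops. Glycols of this kind are weak antibacterials, generally needing concentrations of several percent to tens of percent. Each disk holds about 10 μL. In agar about 4 mm deep, that averages roughly 3% once it has spread across a circle 10 mm wide, and under 1% across 20 mm. The solvent mixes freely with water and disperses over those distances within hours, whereas C. acnes takes a day or more to form a lawn. Any solvent effect should therefore be brief and confined to the disk margin. Both doses also come in the same volume, so the solvent cannot create a difference between them.

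The straightforward expectation holds. The 3 mg/mL disks should give modestly larger zones than the 1 mg/mL disks, by a rough estimate of one to a few millimetres in diameter, and the inhibition can reasonably be attributed to cryptotanshinone. The lawn may still be faint at 24 hours, so the comparison will be clearest at 48 hours.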